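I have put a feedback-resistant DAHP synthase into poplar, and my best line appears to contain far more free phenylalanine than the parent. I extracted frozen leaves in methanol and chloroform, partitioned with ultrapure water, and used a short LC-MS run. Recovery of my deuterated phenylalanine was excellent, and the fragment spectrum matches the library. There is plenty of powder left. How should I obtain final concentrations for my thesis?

Readings like yours can arise from genuine phenylalanine plus accumulated arogenate, roughly half of which becomes phenylalanine during a water partition. That exaggerates the difference from the parent, and your deuterated standard detects only losses.

Re-extract, replacing the water with cold 1% 2-amino-2-methyl-1-propanol, pH 10. After freeze-drying, take up the residue in 80% methanol with 1 mM NaOH. Use zwitterionic HILIC and quantify at phenylalanine's retention time, since arogenate elutes later but gives matching ions.

The bias in poplar is uncertain, so process a water aliquot alongside. More phenylalanine and less arogenate there indicates conversion.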